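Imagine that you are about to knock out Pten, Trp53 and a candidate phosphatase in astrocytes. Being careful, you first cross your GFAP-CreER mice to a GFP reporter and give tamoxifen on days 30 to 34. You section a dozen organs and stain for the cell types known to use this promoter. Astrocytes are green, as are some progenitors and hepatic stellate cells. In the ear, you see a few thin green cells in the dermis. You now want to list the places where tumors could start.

Most of you would call those ear cells Schwann cells and move on. But you chose your antibodies from what you expected, and none of them identifies endothelium. A GFAP-CreER driver can recombine there too.

Why care about so few cells? Because a tiny fraction of the skin's endothelium still offers many chances to start a tumor. Remove Pten and Trp53, and the skin vessels stay quiet. Remove Ptpn12 as well, and you can expect angiosarcoma in almost every animal.

So put CD31 in every panel, and make sure you have skin from the head, feet and perianal area. Then reverse your search: find the vessel first, and ask whether its lining is green. Confirm with a confocal stack and an ERG-positive nucleus, and compare with uninduced mice. Count across sections and animals. It takes about three thousand endothelial cells without a positive to exclude one in a thousand.

We know this from a single line, and your phosphatase may not be permissive. If the lining is green, though, start inspecting your mice for dark skin lesions.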